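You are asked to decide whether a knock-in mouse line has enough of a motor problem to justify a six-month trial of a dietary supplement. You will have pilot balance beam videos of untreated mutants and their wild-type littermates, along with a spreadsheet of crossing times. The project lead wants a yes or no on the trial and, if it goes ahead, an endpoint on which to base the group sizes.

1. Do not reject the line on times alone. In at least one mildly affected line, crawling is often about as fast as walking, which hides the deficit.
2. Request three trials per mouse at 12, 10, 8 and 6 mm. A difference may show only on the middle sizes, or only on the narrowest.
3. Have a blinded scorer mark each trial as walked, crawled or failed under preset definitions, so expectations cannot sway the calls.
4. Divide each mouse's walked trials by all its attempts at each diameter. Dropping failures would flatter the worst performers.
5. Compare times and hindlimb slips by genotype and style on each beam. Labs get differing results, and these measures may already separate your groups.
6. Check weight, strength and gait before naming coordination as the treatment target. It is the likely problem, but fear, motivation or build may contribute.
7. Choose an endpoint that shows a deficit to treat. Keep time or slips if mutants are clearly worse on them. If they differ only by walking less often, size the trial on walking success.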